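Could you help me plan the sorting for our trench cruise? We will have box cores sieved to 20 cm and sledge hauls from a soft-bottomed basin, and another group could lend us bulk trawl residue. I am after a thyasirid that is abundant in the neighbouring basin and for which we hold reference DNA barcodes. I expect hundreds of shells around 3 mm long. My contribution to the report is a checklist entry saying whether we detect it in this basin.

Most people would begin by picking the core and sledge samples, and you should too. Sorting deep-dug trawl residue becomes worthwhile when you need a trench thyasirid's full-grown size or shape, because the other gears can overlook large individuals. Your checklist asks only about detection, and cores and sledges are adequate for detecting an abundant species. A small specimen establishes presence as well as a large one does. Skip the loan, pick out the thyasirids, check representatives against your barcodes, and list the species as present if they match.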